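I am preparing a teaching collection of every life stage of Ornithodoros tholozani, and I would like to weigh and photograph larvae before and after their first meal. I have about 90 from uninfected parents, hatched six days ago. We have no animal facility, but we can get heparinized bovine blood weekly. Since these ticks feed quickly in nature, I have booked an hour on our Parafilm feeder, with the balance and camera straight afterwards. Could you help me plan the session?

Replace the feeder hour with a night of immersion in blood. These larvae seem too small to attach and feed through film, so your session would probably yield few fed specimens. Placed in the blood itself, they survive and engorge.

1. Wait until they are 14–32 days old, keeping them dark at 25°C and 80% relative humidity. Then take your unfed weights and photographs.
2. Put five larvae into 100 µL of heparinized bovine blood per 1.5 mL conical tube. The blood should be Borrelia-negative by PCR and no more than a week old.
3. Stand the tubes in a 35°C water bath until morning.
4. Draw off the blood, rinse three times in phosphate-buffered saline, and dry on tissue before weighing and photographing again.
5. Give each fed larva its own ventilated tube and return it to the incubator to moult. Retry unfed ones after a week.

The ideal duration is unknown, so try a few tubes first, noting hours, engorgement and deaths. Allow for roughly one larva in ten dying and for some survivors remaining unfed.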